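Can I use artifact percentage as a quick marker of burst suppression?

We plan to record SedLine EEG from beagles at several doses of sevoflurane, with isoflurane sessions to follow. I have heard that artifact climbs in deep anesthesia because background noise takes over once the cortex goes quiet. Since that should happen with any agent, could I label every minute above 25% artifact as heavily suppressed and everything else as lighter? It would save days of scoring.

Score suppression from the raw trace, read alongside the suppression ratio and muscle activity. Your cutoff could call an awake dog deep and a deeply suppressed dog light.

SedLine can indeed flag heavily suppressed EEG in a relaxed dog. With sevoflurane, average artifact at peak suppression is well above the awake level, though widely scattered. With isoflurane or propofol, expect about 5% or less, which is below the awake level, so your rule would probably miss most of your deepest isoflurane minutes. Artifact can also peak before induction.

Background noise is only one candidate explanation. The high sevoflurane readings go with high doses given early and with low blood pressure, and poor contact or interference that fades over time is another possibility. The gap between agents is also unexplained and need not come from the drug.

To save effort, use the suppression ratio to locate candidate stretches, then confirm them on the waveform with muscle activity in view. Keep the confirmed ones whatever their artifact reading, and drop the 25% rule.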